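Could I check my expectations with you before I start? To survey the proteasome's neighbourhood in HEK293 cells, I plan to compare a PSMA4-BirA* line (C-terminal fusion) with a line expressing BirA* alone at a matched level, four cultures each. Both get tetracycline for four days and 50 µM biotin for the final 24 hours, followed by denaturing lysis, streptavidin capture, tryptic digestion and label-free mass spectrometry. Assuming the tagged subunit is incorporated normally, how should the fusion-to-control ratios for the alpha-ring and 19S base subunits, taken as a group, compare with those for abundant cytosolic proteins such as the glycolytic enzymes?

My first expectation is that the alpha-ring and 19S base subunits will be clearly enriched, with the glycolytic enzymes near or below a ratio of one. The fusion holds the ligase beside the proteasome, whereas free BirA* samples the whole cytosol.

What could undo that? BirA* releases reactive biotinyl-AMP, and if this travelled far before reacting, both lines would label much the same proteins. But it is diluted steeply as it leaves the enzyme and is also lost to reaction and hydrolysis, giving a practical labelling range of roughly 10 nm. That covers much of the alpha ring and adjoining base. Whatever escapes farther adds diffuse background, which your expression-matched control also produces, so it largely cancels in the ratio. Denaturing lysis also stops unlabelled partners from riding along.

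Individual subunits will vary with their exposed lysines and orientation, so I wouldn't read the ratios as distances. As a group, though, the expectation holds: alpha-ring and base subunits should sit well above the glycolytic enzymes, probably by severalfold or more.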